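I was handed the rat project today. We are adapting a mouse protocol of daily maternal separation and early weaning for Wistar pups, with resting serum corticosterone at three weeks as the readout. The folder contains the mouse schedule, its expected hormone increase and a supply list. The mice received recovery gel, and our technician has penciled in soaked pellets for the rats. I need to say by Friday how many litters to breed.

I should request a pilot on the food we will actually use, and leave the final number open. My instinct was to halve the mouse effect, but that assumes some of it survives the switch to pellets. In mice, moistened chow leaves weight and resting corticosterone close to normal. The clear rise comes with low-protein, vitamin-free gel fed alone, which also holds back growth, so it may partly be malnutrition.

That evidence is from one mouse strain, and I cannot assume that rats match it. I will compare several normally reared litters with several separated litters on soaked pellets, recording weights and agreeing on growth endpoints with the vet beforehand.

Then I will take the standard deviation of litter means and calculate 16 × (SD/difference)² litters per group, for 80% power at two-sided 0.05. A difference near zero would send me toward stress reactivity or behavior. It would not mean we separated them badly. If anyone wants gel instead, it needs its own pilot, and we must describe the model as separation plus nutritional stress.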